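Comparisons go wrong when collection misses more of one group than another. Fibres, for example, are ranked for inflammation by counting cells rinsed from mouse lungs. Very damaging long fibres can look mild, possibly because the congestion they cause keeps cells out of the rinse.

Countries are ranked by deaths among heart attack inpatients. Where emergency department deaths are billed as outpatient visits, they vanish from the count and that country appears to do better. In each ranking, what goes uncollected differs between groups.

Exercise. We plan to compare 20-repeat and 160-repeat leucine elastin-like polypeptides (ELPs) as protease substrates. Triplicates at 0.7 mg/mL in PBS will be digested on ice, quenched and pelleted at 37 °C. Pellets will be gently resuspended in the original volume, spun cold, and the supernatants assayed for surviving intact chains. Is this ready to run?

Solution. Disappearance is being read as an effect, although a discard step also makes things disappear, and may do so unequally. Intact chains in the cold pellet are the unrinsed cells or unrecorded deaths. They would be scored as digested, exaggerating that substrate's susceptibility.

The plan needs changing, and knowledge of ELPs tells us which arm is at risk. Short, hydrophobic chains can stay aggregated well below their assembly temperature while long ones redissolve, especially the 20-repeat leucine chain above roughly 0.4 mg/mL. Work below that concentration if possible, minimize time at 37 °C and chill pellets at once. Bath sonicate all samples on ice, starting with 30 minutes, before the cold spin. Because results vary from lab to lab, first take enzyme-free samples of both lengths through the procedure, and compare input, supernatant and pellet on a gel.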